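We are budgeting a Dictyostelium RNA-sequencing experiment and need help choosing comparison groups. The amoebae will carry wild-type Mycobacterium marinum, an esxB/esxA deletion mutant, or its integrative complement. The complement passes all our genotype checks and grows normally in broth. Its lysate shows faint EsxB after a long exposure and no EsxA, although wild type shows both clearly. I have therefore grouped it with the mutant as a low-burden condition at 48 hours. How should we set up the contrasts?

The faint EsxB in a genetically correct clone is the telling detail. The two proteins are coexpressed, so some EsxA is probably present, and very little appears to support growth. Provisionally expect a burden near wild type's. Pooling this strain with the mutant could blur the host responses you want to find.

That expectation rests on limited evidence, so check it before buying libraries. Follow fluorescence for all three strains from similar starting loads for about 72 hours at 25°C, in at least three independent infections. Include another verified clone if available. Using fold changes at your 48-hour harvest, compute (complement − mutant)/(wild type − mutant). Values reproducibly near one support rescue.

Budget for three separate groups. Contrast the mutant with wild type, then the complement with the mutant to see which changes reverse. Compare the complement with wild type to find what remains different. Restored growth does not establish normal secretion or vacuole damage, so measure those directly if you use them to explain host transcription.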